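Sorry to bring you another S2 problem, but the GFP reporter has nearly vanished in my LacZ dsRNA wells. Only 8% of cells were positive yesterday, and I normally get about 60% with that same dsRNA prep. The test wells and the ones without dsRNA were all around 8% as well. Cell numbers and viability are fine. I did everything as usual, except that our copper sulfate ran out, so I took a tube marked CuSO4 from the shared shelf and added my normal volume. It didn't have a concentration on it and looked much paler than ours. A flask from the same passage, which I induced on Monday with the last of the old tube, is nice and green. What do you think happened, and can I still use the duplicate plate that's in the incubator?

The borrowed copper sulfate was almost certainly too dilute, so your metallothionein promoter was barely induced. Paler blue means less copper, the wells without dsRNA dropped too, and Monday's green flask shows that the cells can still respond. If you normally use a 500 mM stock and this was 100 mM, for example, you gave a fifth of your usual dose.

The duplicate plate should be usable, since weak induction won't have interfered with the knockdown. Here's what I'd do today:

1. Make a fresh stock. For 100 mM, dissolve 250 mg of copper sulfate pentahydrate in water to 10 mL, filter sterilise and label it. Adjust the volume you add if your old stock was a different strength.
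2. If the duplicate hasn't been induced, add your normal final concentration, typically 500 to 700 µM, on schedule.
3. If it has already had the borrowed copper, gently replace the medium with medium containing your normal dose. If the cells are too loose for that, add the dose on top. The first addition probably contributed little, and S2 cells generally tolerate about 1 mM.
4. Read it after your usual induction time, counted from the fresh addition. If the LacZ and no-dsRNA wells are back near 60%, go ahead and score the test wells.

A delayed induction means a later point in the knockdown, so check that your positive control dsRNA still works, if you have one, and confirm any hits on the normal schedule. If the plate has overgrown or the controls stay low, set it up again. Either way, leave yesterday's readings out of the analysis.

For confirmation, induce spare cells with the fresh and borrowed stocks side by side. You should see the difference by tomorrow, but there's no need to hold the plate for it.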